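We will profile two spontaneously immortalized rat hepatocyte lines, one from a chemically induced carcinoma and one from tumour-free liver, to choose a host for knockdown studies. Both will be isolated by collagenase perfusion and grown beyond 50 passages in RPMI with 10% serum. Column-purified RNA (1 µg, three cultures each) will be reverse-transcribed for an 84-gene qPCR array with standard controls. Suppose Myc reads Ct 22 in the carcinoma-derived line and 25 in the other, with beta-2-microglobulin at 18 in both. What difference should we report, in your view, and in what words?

The straightforward reading is that Myc mRNA is about eightfold higher in the carcinoma-derived line. Its ΔCt against beta-2-microglobulin is 4, compared with 7 in the other line, and three cycles correspond to a factor of eight at near-perfect amplification efficiency. The reference reads the same from equal RNA inputs, and both Myc values are comfortably within the reliable range.

More than 50 passages, along with spontaneous immortalization, could certainly have shifted Myc expression in either line. That would matter if the aim were to attribute the difference to the original tumour, which one line of each kind could not establish anyway. Here the aim is to choose a knockdown host, and the cells being measured are the cells that will be used. Whatever they acquired in culture is part of their present phenotype, so its origin does not affect the comparison. Banking them now and working near the profiled passage keeps the measurement applicable.

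The eightfold difference stands. Suitable wording is: "Myc mRNA, normalized to beta-2-microglobulin, was approximately eightfold higher in the carcinoma-derived line than in the line from tumour-free liver (ΔΔCt = −3; three cultures per line, both beyond passage 50)." Add the spread of ΔCt values across cultures. If Myc is the intended target, the carcinoma-derived line is the sensible host on expression grounds.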